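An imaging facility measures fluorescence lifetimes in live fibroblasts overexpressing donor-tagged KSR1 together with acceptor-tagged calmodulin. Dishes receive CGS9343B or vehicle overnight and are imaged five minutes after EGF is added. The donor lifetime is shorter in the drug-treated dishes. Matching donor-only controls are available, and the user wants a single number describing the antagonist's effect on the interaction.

Nearby acceptor shortens the donor lifetime, giving a transfer efficiency E = 1 − τ(with acceptor)/τ(donor alone). With amplitude-weighted lifetimes, fixed geometry and background transfer subtracted, E tracks the bound fraction.

After stimulation, that fraction equals resting binding minus whatever was released. One endpoint therefore cannot separate stronger initial binding from reduced release. EGF rapidly frees calmodulin from KSR1, while CGS9343B prevents this and leaves resting binding intact. An antagonist can thus produce more transfer than vehicle.

Two unknowns require two measurements per treatment.

1. Image drug-free cells at 0, 1, 5 and 10 minutes after EGF, and choose a time when the change is complete.
2. Measure resting and stimulated cells under both treatments in three independent experiments.
3. Calculate D = [E(stimulated) − E(resting)]/E(resting vehicle).

Complete release gives about −1, and fully blocked release gives about 0. Report D(drug) − D(vehicle) alongside the resting values, and verify that the receptor still activates.

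Evidence for this behavior is narrow, and tags may alter it. Cross-check by immunoprecipitation in 1 mM calcium, since the difference can survive lysis.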